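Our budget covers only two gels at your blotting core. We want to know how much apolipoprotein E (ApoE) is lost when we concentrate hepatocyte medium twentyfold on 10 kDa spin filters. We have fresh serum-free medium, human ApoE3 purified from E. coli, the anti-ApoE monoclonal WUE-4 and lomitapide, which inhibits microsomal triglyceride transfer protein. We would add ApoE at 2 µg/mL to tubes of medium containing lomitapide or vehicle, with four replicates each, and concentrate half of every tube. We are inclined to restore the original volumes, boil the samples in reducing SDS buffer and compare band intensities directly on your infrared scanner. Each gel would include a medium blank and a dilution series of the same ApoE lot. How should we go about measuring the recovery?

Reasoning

ApoE is about 34 kDa, so little should pass through a 10 kDa membrane. It can stick to the membrane and plastic, or remain in liquid we cannot retrieve, but those are the losses we want to count. Restoring the original volume makes complete recovery correspond to equal concentrations in the two halves. It also reverses the enrichment of retained medium components that might otherwise distort the lanes or affect transfer.

Could lomitapide change what the antibody sees? It acts on lipoprotein assembly inside cells, and these tubes contain fresh medium and purified protein. There is no secretion to alter, so this comparison tests only a direct effect of the drug on handling. Every band also comes from one bacterial ApoE3 lot, which rules out differences in isoform or glycosylation. Boiling in reducing SDS should disperse aggregates and present the same epitope to WUE-4 in both halves. The figure will describe added ApoE in this medium, since cell-secreted ApoE can carry lipid and stick differently.

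Signal should be adequate too. At 2 µg/mL, 10 µL contains 20 ng, a comfortable amount for an infrared blot. The dilution series will show whether intensity is proportional to amount, and the blank will reveal background from the medium.

That leaves space and variation between gels. Eight tubes give sixteen samples, or eight per gel. Adding a blank, a ladder and five standards makes fifteen lanes. Each gel can hold two drug pairs and two vehicle pairs, so differences between blots largely cancel within each ratio.

We can go ahead with the direct comparison as proposed, with good confidence that two gels will reveal any substantial loss. For each tube, we divide the background-subtracted signal of the concentrated and restored half by that of its untouched partner, reading within the linear range. One minus that ratio is the fraction lost, which we report as a mean and spread for each condition.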